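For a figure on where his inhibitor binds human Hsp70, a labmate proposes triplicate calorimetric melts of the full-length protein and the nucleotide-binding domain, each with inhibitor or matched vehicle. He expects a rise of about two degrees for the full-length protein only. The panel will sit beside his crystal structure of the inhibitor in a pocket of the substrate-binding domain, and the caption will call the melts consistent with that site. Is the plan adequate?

Yes, it is. Trouble arises when a small shift lost on truncation is the evidence for a new site, because detergent can give Hsp70 that same pattern. Results on this vary among labs, so anyone mapping a site should check a concentration-matched detergent on each construct. Here, however, the crystal structure has already located the inhibitor. The melts need only show how it affects stability, and a vehicle comparison answers that. He should subtract each construct's vehicle melting temperature and prepare the panel as proposed.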